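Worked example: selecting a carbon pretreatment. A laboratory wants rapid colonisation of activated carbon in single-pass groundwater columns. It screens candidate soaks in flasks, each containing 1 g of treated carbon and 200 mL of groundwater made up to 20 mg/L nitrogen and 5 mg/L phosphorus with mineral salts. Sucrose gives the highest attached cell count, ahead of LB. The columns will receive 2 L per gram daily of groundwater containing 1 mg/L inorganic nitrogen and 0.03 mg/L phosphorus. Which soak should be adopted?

The usual approach is to adopt the flask winner, and its weakness is that flasks can exhaust minerals that a column would keep receiving. When that happens, LB wins by supplying nitrogen and phosphorus, and a better column substrate is overlooked.

These flasks, however, contained added salts. Concentration × volume gives 4 mg nitrogen and 1 mg phosphorus per gram. A standard load of 10 mg substrate carbon requires only about 1.2 mg and 0.26 mg, so the sugar was not handicapped. The columns are also adequately supplied. Concentration × flow per gram × eight days gives 16 mg nitrogen and 0.48 mg phosphorus. Minerals are sufficient in both systems, and the screen can be taken at face value.

The laboratory should adopt sucrose. Each dry gram is shaken for 24 hours in 50 mL of sterile 0.48 g/L solution, rinsed briefly and packed. Granules are harvested around day eight, near the temporary biomass peak, and counted against an unloaded column using identical extraction.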